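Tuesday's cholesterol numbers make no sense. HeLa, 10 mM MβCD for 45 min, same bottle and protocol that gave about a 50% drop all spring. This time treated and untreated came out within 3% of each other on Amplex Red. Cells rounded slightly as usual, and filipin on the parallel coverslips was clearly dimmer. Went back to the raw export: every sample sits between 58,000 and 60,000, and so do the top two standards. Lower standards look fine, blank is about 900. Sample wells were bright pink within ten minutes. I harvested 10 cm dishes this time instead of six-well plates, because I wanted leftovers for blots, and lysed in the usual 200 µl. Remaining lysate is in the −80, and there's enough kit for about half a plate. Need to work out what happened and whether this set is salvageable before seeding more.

The assay almost certainly saturated. A 10 cm dish has about six times the area of a six-well well, and I used the same lysis volume. Everything, including the top two standards, is pinned near 60,000, so the 3% difference means nothing. Dimmer filipin says the MβCD worked, and the set should be salvageable.

The detector may have clipped, but bright pink within ten minutes suggests the chemistry was near its limit too. Lowering the gain or diluting finished reactions won't reliably rescue that, so I need fresh reactions on diluted lysate.

1. Thaw on ice, mix thoroughly and aliquot the blot material. Run a BCA, which should show roughly six times my spring protein concentration.
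2. Spend about six wells on a pilot: one untreated lysate at 1:5, 1:10, 1:20 and 1:40 relative to my usual input, in reaction buffer, plus a blank and the top standard. Set the gain so that standard reads around 80% of maximum, since it hit the ceiling too.
3. Run the set in duplicate at two adjacent dilutions, probably 1:10 and 1:20. Six lysates would take 24 wells and a duplicate six-point curve including the blank another 12, making 42 with the pilot. If I have more samples, one dilution will do. Match the lysis buffer content in the standards and make fresh working solution.
4. Incubate at 37 °C in the dark, reading every five minutes for 30 minutes at fixed gain, and use only the linear part of the standard curve.
5. Normalize to protein. The two dilutions should back-calculate to within about 15%. If the stronger one comes out low, trust the weaker.

I expect the drop to reappear. If in-range readings show a smaller one, I'll check whether I scaled the MβCD volume with dish area, since less per cell extracts less. Only then is it worth reseeding, with about 1.2 ml lysis buffer per dish.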